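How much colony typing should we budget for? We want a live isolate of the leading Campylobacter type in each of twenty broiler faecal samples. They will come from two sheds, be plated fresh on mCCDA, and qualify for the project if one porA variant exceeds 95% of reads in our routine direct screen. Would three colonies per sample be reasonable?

You are relying on a few easily collected individuals to deliver the majority member of a population. That goes wrong when collection favours a substantial minority enough to displace it. In caecal samples, where two or more Campylobacter types are often abundant, dozens of picks can all come from a lesser type, probably because of differences in growth.

Your material is broiler faeces with one type above 95%. When a single type makes up more than about nine-tenths of such samples, ordinary picking recovers it. Experience covers only a few flocks, but your conditions match it, and you are making no claim about rare types or the caeca.

Three is reasonable, so budget for sixty colonies. Purify and type them as usual, and freeze one isolate of the leading type from each sample.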